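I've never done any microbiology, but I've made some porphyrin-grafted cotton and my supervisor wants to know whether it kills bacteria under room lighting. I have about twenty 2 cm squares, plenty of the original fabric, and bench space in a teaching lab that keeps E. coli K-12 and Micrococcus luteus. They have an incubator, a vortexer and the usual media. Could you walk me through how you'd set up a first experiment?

I'd put a small drop of bacteria on grafted and plain cotton, keep half lit and half dark, and count the survivors. Start with M. luteus, since Gram-positive bacteria are usually much more sensitive, while E. coli often resists unless the porphyrin is cationic. Ask the technician to teach you sterile technique and waste disposal, and practise on plain fabric until your counts agree within about twofold.

- Wash both fabrics until no colour comes out, soak in 70% ethanol, and dry completely in the dark.
- Use three squares each for grafted light, grafted dark, plain light and plain dark, plus three plain ones for time zero. That leaves about fourteen grafted squares.
- Grow a broth culture at 30 °C for a day or two. Spin it down, resuspend in phosphate-buffered saline (PBS) to an optical density of 0.1 at 600 nm, and dilute tenfold. Broth interferes with the photochemistry.
- Put each square in a lidded Petri dish and add 50 µL, checking that it soaks in. Include damp filter paper, clear of the fabric, because drying also kills bacteria.
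- Process the time-zero squares immediately. Leave the rest under room lights for four hours, away from windows, with dark dishes wrapped in foil. Record the lux, even with a phone app.
- Vortex each square for a minute in 5 mL of PBS with 0.05% Tween 80. In dim light, spread 100 µL of this and of three serial tenfold dilutions on nutrient agar.
- Incubate in the dark at 30 °C for two to three days, then count plates with roughly 30 to 300 colonies.

Survivors per square equal colonies times dilution factor times 50. Tenfold fewer on lit than dark grafted cotton, with the plain fabric steady, is a convincing start. Losses on dark grafted cotton suggest binding or dark toxicity.

If it works, repeat with a fresh culture, then try E. coli at 37 °C. If nothing happens, try a bright white LED lamp to distinguish too little light from inactive fabric.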